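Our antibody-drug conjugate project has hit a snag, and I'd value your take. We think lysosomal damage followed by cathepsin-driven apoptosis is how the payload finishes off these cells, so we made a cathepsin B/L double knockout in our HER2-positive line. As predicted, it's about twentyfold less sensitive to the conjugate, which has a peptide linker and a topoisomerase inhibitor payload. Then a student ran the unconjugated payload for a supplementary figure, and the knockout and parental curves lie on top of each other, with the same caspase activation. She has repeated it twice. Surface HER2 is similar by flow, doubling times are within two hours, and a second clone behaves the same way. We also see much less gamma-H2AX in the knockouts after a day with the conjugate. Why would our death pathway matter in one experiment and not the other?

Most likely, the cathepsins are releasing your payload by cleaving the peptide linker. Free payload bypasses that step, and its identical killing and caspase activation argue that apoptosis doesn't need B or L. Reduced gamma-H2AX also fits a block before DNA damage.

I'd separate the possibilities in this order:

- Test cleavage by measuring released payload in cells and medium by LC-MS at 6 and 24 hours. Also incubate the conjugate with each line's lysate at pH 5 with DTT. Poor release from knockout lysate, restored by recombinant cathepsin B or L, would pin down the defect.
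- Check delivery with a pH-sensitive dye on the antibody, since equal surface HER2 doesn't guarantee equal uptake into acidic compartments.
- If delivery is reduced, check LysoTracker and LAMP1 staining, because losing both enzymes can disturb lysosomes more broadly.

Without LC-MS, try the same antibody and payload with a cathepsin-independent linker, such as a glucuronide, which should largely close the twentyfold gap. Wild-type versus catalytically dead cathepsin add-back would confirm that protease activity is required, though it cannot distinguish release from death signalling.

To give lysosomal damage one fair test, follow galectin-3 puncta alongside gamma-H2AX and caspase activation. Unless puncta come first, I'd describe this as cathepsin-dependent payload release followed by topoisomerase-mediated killing.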